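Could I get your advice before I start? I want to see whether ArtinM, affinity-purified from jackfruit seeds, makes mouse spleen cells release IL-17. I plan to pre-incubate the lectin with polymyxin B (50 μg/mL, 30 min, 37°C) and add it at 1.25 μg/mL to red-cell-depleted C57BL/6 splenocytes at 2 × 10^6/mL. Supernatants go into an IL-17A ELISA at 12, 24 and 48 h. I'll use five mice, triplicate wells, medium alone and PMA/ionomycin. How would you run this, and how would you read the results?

Endotoxin could induce IL-17 indirectly through macrophage and dendritic-cell cytokines. However, even 0.1% contamination by mass would give only about 1 ng/mL in culture. During pre-incubation of, say, a 125 μg/mL lectin stock, polymyxin would exceed that endotoxin roughly 400-fold by mass, and binding takes minutes. Escape would require gross contamination, which is unlikely for an affinity-purified seed protein.

Polymyxin itself can stress cells at tens of μg/mL, but that hundredfold dilution leaves only 0.5 μg/mL. Nutrients should also last, since 2 × 10^6 splenocytes/mL is routine for 48 h, before much expansion occurs.

The plan can run as written. Pre-incubate the concentrated lectin, match the final polymyxin in control wells, and use separate wells for each time point. Average the triplicates and compare with medium within each mouse. Expect medium near the detection limit and an early PMA/ionomycin response, with any lectin response probably clearest at 48 h. A consistent rise over medium supports ArtinM-induced IL-17A release, although it does not identify the producing cells or show Th17 differentiation. A flat result with a working positive control means no detectable release at this dose within 48 h.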